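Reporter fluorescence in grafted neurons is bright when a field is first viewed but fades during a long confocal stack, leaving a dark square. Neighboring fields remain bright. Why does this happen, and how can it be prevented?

This is photobleaching. The dark square matches the scanned area, where repeated excitation has destroyed the fluorophore. Stacks are especially damaging because the laser excites tissue above and below the focal plane, so every optical section exposes the whole depth.

The cure is to deliver less light:

- Lower the laser power first. Start around 0.5 to 2%, then compensate with gain, your most sensitive detector and a wider emission window.
- Scan less. Try a pixel dwell near 1 µs, no more than twofold averaging, and 1 to 2 µm steps for cell counting. Save fine sampling for spines and thin processes.
- Open the pinhole to 1.5 Airy units if you can spare some axial resolution.
- For fixed sections, use fresh antifade mountant and let hard-setting types cure fully. If the reporter still fades, immunostain it with a stable dye such as Alexa Fluor 488 or 568.

For live tissue, spinning disk imaging is usually gentler, while two-photon imaging suits deep stacks.

Test your settings on a spare field by scanning one plane as many times as the stack has sections, aiming for less than about 10% loss. Set focus and gain beside the area you want, and avoid measuring intensity in previously bleached fields, since the signal will not meaningfully recover in fixed tissue.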